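A helicase core can unwind DNA without added ATP even after affinity purification and overnight dialysis, then require ATP once it is dialyzed further. The initial activity can be roughly as fast as ATP-driven unwinding by the full-length protein, and adding ATP can even slow it. Treating the first no-ATP reaction as decisive therefore misleads you into calling the protein ATP-independent or blaming a contaminating enzyme.

The likely cause is nucleotide carried through purification. Leftover ATP might fuel unwinding, or bound ADP or short nucleic acid might hold the protein in a state that melts DNA passively. Further dialysis is the right response either way.

Dialyze the protein again against fresh buffer, confirm by 12% SDS-PAGE that it is still present, and assay with and without 4 mM ATP. No duration is established, so use A260/A280 as a rough guide. Expect about 1 beforehand and about 0.6 afterward. The ratio neither identifies the material nor proves its complete removal.

For other helicases active without added ATP, redialyze half and keep half equally cold. Compare equal concentrations in gel assays, with and without ATP. If only the redialyzed half needs ATP, use it. This detects the problem without identifying its cause. If both need ATP, storage alone sufficed, and either is usable. If neither does, carryover remains possible, so dialyze longer and test for nucleic acid, nucleases and passive melting. If either half is inactive even with ATP, suspect damaged protein.

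The effect is established in vitro for the thioredoxin-tagged RecA-like core of the phage helicase Wildcat Gp80. Gel-filtered full-length Gp80 requires ATP, but that difference could reflect purification or the tag rather than truncation. Do not assume that full-length proteins or other helicases are exempt.

Standard purification is enough when your preparation already works only with ATP. Suspect a nuclease if the gel shows shortened DNA instead of intact released strands, although that activity may be the protein's own. If an identically purified Walker A (ATP-site) mutant is just as active without ATP, look first for a contaminant or passive strand binding.

Otherwise, dialyze further before calling unwinding ATP-independent. If dependence appears, work with the redialyzed protein and report that unwinding required ATP after extended dialysis.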